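When a signal lies several steps downstream of an event, it can vanish although the event takes place. That is what I take from my reading on young brain organoids. They have an enzyme that activates thyroid hormone, yet the medium around them can contain no detectable product. Possibly the cells keep it or destroy it. Sampling the medium tests survival and export as well as synthesis, whereas broken-up tissue reveals the enzyme.

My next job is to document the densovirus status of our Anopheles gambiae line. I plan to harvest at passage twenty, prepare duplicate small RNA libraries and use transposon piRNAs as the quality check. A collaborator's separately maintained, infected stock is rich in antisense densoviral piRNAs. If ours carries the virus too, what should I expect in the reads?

I would again be collecting something that cells supply only after further work of their own. If they omit that work, presence and absence look alike. The virus is my enzyme, its processing by silencing pathways is the export, and the library is my dish of medium. My error would be towards declaring the stock uninfected.

So I can't count on any viral reads. Infected stocks of one line can give abundant densoviral small RNAs or essentially none, though the evidence is too thin to give odds. The collaborator's piRNAs might come from an integrated viral fragment that ours lacks, but that explanation is unproven.

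I'll reserve total RNA from the same harvest for random-primed RT-PCR, with two viral amplicons and a ribosomal protein control. DNase-treated and no-reverse-transcriptase aliquots should distinguish transcripts from viral DNA. Pending that result, even a beautiful library without viral reads goes into my notebook as "undetermined."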